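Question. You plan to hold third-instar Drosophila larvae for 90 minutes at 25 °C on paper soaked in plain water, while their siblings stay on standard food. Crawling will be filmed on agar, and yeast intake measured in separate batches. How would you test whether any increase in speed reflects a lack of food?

Model answer. A deprivation treatment can create a second need, which then gets mistaken for the intended one. For that to happen, it must disturb something besides the food supply. Larvae kept for 90 minutes on 20% sucrose are an example. The solution probably draws water out of them, and although they eat extra yeast, water alone restores their normal crawling.

These larvae, however, sit on plain water. There is no concentrated solute to dehydrate them, and they can drink throughout, so thirst would not explain faster movement.

An ordinary refeeding test will do. Return half the starved larvae to food for 15 minutes, and film them alongside fed larvae and those still starving. Recovery to fed speed supports lack of food as the cause.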